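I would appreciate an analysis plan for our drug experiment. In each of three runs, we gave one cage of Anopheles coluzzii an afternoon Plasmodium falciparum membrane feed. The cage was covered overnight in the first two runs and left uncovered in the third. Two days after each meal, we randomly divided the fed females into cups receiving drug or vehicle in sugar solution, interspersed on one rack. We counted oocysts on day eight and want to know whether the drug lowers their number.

Your groups were formed two days after the meal, from a single cage in each run. Darkness around feeding can raise infection and mimic a drug effect when groups are lit differently, even if they feed together and take similar meals. Here, drug and vehicle mosquitoes shared their lighting within every run, so the cover cannot explain a difference between them.

Go ahead with the standard negative binomial model, with drug fixed and run and cup random. Report 100 × (1 − treated mean/control mean), together with prevalence in each group.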